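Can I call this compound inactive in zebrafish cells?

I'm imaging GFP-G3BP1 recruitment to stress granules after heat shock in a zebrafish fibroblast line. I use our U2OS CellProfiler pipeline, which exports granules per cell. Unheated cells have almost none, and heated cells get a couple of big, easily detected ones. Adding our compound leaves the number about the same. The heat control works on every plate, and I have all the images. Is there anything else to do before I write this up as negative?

Yes, measure the size and brightness of those granules. A cell with two big granules can lose much of its recruited protein and still have two. Your heat control shows that counting distinguishes off from on, which doesn't prove it can see partial inhibition. Scoring cells with more than three granules won't rescue it, since your responders would be called negative.

Start by opening heated and unheated controls with the outlines displayed. Confirm that a few big granules are typical, and that the U2OS diameter limit isn't discarding the biggest.

Then export two values per cell. One is the summed granule area. The other is mean granule fluorescence divided by mean fluorescence in the rest of that cell's cytoplasm, which helps offset uneven expression. For cells with no granules, enter zero area, leave the ratio missing, and report how common they are.

If the controls look as you describe, make those two your main outcomes. Commit on that basis, before seeing which gives the compound a better p-value.

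You can compare control separation using (heated median − unheated median)/√(MAD_heated² + MAD_unheated²), taking each MAD as 1.4826 times the median absolute deviation across wells. Try a gentler heat shock too, and look for an intermediate value. That check matters because this advice rests on a small amount of parkin evidence, and counts are still fine in cells with many separate granules.

Next, run a time course, as fish cells may respond more slowly and your compound might just delay things. Test several concentrations, heated and unheated, on independent plates, and show all three measures.

If area and ratio fall while number holds steady, you have evidence of reduced recruitment at that time point. Check for cell loss, and use a second granule marker to see whether the structures have simply packed together differently.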